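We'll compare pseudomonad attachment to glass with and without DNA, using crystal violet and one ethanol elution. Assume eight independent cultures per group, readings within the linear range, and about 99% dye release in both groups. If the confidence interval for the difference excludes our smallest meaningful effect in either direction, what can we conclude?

Best answer: Saturation is the familiar worry with matching absorbances, but you're in the linear range.

You are also judging a whole from its recovered part, which fails when losses are substantial and uneven. Retinal cell counts, for instance, read low by varying amounts when dissection removes the edges. In biofilms, ethanol can leave more stain under one treatment, masking a difference until the vials are eluted again with 10% acetic acid.

That needs an appreciable residue, and yours is about 1% in each group. Your eluates represent the bound dye, so use the ethanol results as they stand. Report the difference with its interval, and conclude that DNA made no meaningful change to staining.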